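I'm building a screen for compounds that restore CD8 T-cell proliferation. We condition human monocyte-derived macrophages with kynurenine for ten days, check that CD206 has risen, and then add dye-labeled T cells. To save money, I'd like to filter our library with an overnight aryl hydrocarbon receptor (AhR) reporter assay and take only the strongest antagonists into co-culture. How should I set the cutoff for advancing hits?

Filtering on a metabolite's known receptor is standard, but it assumes that the molecule you added is the one acting ten days later. Macrophages process kynurenine into quinolinate, which probably raises CD206 through NMDA receptor, Foxo1 and PPARγ signaling. Any AhR cutoff could discard your most useful compounds.

Establish the active molecule first. For each donor, prepare vehicle, kynurenine and equimolar quinolinate wells, with or without the kynurenine 3-monooxygenase blocker UPF648. Use mass spectrometry, ideally with labeled kynurenine, to show that quinolinate forms and that the drug suppresses its formation. Read CD206 early and late, then wash and add T cells. Start near five per macrophage, adjusting until control macrophages barely suppress.

The result to look for is that the blocker restores proliferation in kynurenine wells while quinolinate wells stay suppressive. In that case, screen for reduced quinolinate production or activity. If kynurenine's effect withstands a confirmed block, test AhR directly in the macrophages before adopting your filter.

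The quinolinate model rests largely on small mouse experiments and leaves room for AhR, so let your donors' cells decide.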